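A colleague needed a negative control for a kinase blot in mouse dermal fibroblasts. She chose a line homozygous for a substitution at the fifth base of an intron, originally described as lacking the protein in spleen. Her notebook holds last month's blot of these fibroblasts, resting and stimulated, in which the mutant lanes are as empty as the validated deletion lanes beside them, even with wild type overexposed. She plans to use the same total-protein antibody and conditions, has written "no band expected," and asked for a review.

Keep the control and the prediction, and run the blot as planned.

An allele like this calls for caution when its reputation as a null comes entirely from another cell type. A change at the fifth intronic base leaves the coding exons intact and may only weaken the donor site. Some correctly spliced message, or message missing an in-frame exon, can then yield protein. Had the spleen description been her only evidence, she should have expected a band in both resting and stimulated fibroblasts until she had compared them with a validated deletion.

Last month's blot is that comparison. It used her cells, her antibody and both treatments, and the mutant matched the deletion. Because the antibody detects total protein, the empty lanes cannot be explained by a mere lack of phosphorylation.

She can load equal amounts of wild-type and mutant lysate, include her usual loading control, and expect a blank in the mutant. That conclusion holds at this assay's sensitivity, and would need revisiting if she changed cell type or antibody.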